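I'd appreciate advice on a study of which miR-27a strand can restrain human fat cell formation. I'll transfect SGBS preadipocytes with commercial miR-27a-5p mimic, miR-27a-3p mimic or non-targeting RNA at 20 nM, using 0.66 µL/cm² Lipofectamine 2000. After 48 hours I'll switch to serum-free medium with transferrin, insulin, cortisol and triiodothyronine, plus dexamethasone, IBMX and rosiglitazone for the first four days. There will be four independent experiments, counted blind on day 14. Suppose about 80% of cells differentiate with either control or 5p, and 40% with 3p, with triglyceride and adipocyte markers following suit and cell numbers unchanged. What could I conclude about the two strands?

I'll follow each mimic from the tube to the cell count. Each arrives as a duplex, so its passenger could enter Argonaute and act like the opposite strand. But commercial mimics are generally designed to suppress passenger loading, and they bypass the precursor that yields both natural strands. More decisively, if the 3p mimic worked by supplying or inducing 5p, the 5p mimic should inhibit too. It doesn't, so strand confusion is an unlikely explanation.

Next, RNA can remain in endosomes or decay before day 14. It only needs to act around induction, however, two days after transfection, and the 3p result shows that delivery and timing suffice for at least one mimic. Similar delivery of 5p is likely, although its loading into Argonaute isn't demonstrated.

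Finally, could the missing adipocytes have detached, or merely stored less fat? Unchanged cell numbers argue against loss, and matching triglyceride and marker changes support reduced differentiation. The control's 80% also shows that the transfection is well tolerated.

I would conclude that raising miR-27a-3p restrains SGBS adipogenesis, roughly halving differentiation, while the 5p mimic has no detectable effect at 20 nM under this protocol. That fits the known targeting of PPARγ by 3p. I'd use a 5p reporter before calling that strand inactive more broadly, and an inhibitor experiment before claiming that endogenous 3p normally acts as a brake.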